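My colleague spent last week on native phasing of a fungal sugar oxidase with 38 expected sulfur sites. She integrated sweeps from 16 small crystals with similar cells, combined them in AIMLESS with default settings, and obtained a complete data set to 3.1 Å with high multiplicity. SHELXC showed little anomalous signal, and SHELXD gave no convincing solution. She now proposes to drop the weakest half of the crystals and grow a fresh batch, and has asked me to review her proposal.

The proposal is premature, because she has tested only one way of merging. Sulfur changes Friedel intensities by roughly a percent. Residual scaling errors can swamp that even at high multiplicity, so the same measurements can fail with one program and yield most of the sites with another.

She should return to the 16 unmerged files and run phenix.scale_and_merge on them together, with Friedel mates apart. It scales locally in reciprocal space and weights each data set to preserve anomalous differences. If sweep lengths vary widely, she should reduce minimum_datafile_fraction to about 0.05, or lower if needed to admit the shortest.

A near-zero anomalous correlation does not condemn an individual crystal. She can identify cell clusters with BLEND, but should merge them in Phenix, since BLEND's synthesis mode calls AIMLESS. The full set stays unless a subset is clearly better in phenix.anomalous_signal and SHELXC, or a crystal is truly non-isomorphous.

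This remedy has been examined on just one protein, so she should repeat SHELXD and compare both merges before growing anything.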